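Read an oxygenase assay hastily and you may assign the enzyme the wrong product. If it makes an endoperoxide, a ring with an oxygen–oxygen bond, the extra iron supplied to help it probably breaks that bond, leaving an isomer of identical mass.

Likewise, a chemist who finds bromine missing from an electron-rich ring might blame the bromination. Yet the hydrochloric acid used later for deprotection can remove it, probably by reversing that reaction. Both are tempted to explain something that their own reagent created.

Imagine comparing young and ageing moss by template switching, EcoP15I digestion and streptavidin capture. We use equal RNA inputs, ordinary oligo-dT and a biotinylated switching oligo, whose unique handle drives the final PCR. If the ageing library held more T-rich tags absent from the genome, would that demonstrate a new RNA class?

An active reagent stands between sample and observation, and its side reactions can look like discoveries. Here that reagent is reverse transcriptase, and the vulnerable material is our T-rich primer. Unmodified, it can generate byproducts containing itself, perhaps through a template switch at its free end. We could mistake a difference in byproducts for the biology of ageing.

We cannot omit the enzyme as we might the extra iron, so we protect the primer. Build both libraries with 5′ biotin-TEG on the oligo-dT as well as the switching oligo, which suppresses these products. Capture remains usable because poly(A) ends lack the PCR handle. Suppression may be incomplete, so check the odd tags against the primer, in both orientations, before calling them RNA.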